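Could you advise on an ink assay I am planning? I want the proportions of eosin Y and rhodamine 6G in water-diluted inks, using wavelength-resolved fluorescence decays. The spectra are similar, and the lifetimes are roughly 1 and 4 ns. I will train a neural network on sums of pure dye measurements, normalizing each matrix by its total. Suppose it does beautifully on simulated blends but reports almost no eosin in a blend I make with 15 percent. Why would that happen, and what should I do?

Most people would first generate more simulated blends or try linear fitting. More sums cannot reveal how real blends depart from sums, and fitting the full matrix can fail similarly.

Networks normalized like yours can lose a minor component in aqueous elastin and flavin mixtures, so the same failure is a possibility for your inks. The intensity pattern across wavelengths is the probable cause, but whether small spectral mismatches or noise and background in dim channels are responsible is unsettled.

To address both, sum the references, drop dim channels, and scale each remaining decay to height 1. Process real blends identically. This cancels errors that merely multiply a channel, but will not repair decays distorted by quenching or energy transfer.

Since the correction is unproven for inks, compare both normalizations, with and without dim channels, on three to five known blends, including eosin-poor and eosin-rich ones. If all fail, check solvent, background and dye interactions, then try remeasuring the references. Otherwise, adopt the winner once a fresh blend confirms it.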